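A cell biologist would assume that the dye QUMA-1 shows four-stranded RNA, as it does in human cells. In fixed malaria parasites, however, much of its signal comes from DNA, probably at chromosome ends. Total brightness therefore overstates the RNA.

A heart researcher might similarly read a zebrafish pacemaker reporter as showing only pacemaker cells. It also marks the heart's outer covering, whose cells accumulate in one double mutant and imitate an enlarged pacemaker. In each case, two sources are recorded as one.

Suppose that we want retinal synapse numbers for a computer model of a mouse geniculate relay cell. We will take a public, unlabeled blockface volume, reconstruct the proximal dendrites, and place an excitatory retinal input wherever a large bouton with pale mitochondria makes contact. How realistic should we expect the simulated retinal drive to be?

Once more a lone criterion names the source, and will sweep in any other source that meets it.

| Criterion | Intended | Also admitted |
|---|---|---|
| Dye signal | RNA | DNA |
| Reporter glow | Pacemaker | Covering cells |
| Large, pale bouton | Retinal terminal | Interneuron dendritic terminal (F2) |

The model could thus turn inhibitory contacts into excitatory ones and exaggerate retinal drive.

F2 boutons resemble retinal ones in volume and can have pale or ambiguous mitochondria, so appearance gives only a putative assignment. Reports from different labs disagree, so measure the overlap in this volume. Archived images can't be digested or restained, which leaves connectivity as the second identifier. Search each pale or ambiguous bouton, of any size, for incoming synapses, then trace its parent. Assign it to an interneuron if it both receives and makes synapses, or stems from a dendrite with presynaptic sites. Run the model with unresolved candidates first excluded from, then included in, the retinal set.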